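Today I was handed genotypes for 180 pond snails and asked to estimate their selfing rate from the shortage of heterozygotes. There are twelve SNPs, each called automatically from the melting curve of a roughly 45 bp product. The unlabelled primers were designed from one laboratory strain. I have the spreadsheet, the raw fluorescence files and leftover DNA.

My estimate will count every missed heterozygote as evidence of selfing. Wild snails may differ beneath these primers, and even a 5' mismatch might delay one allele, pulling the curve toward the other homozygote. That effect is thinly documented, so I will check directly.

First I will look for markers with several heterozygote shapes and repeat the odd samples. Then I will sequence about 500 bp, using outside primers, from odd heterozygotes, normal ones and apparent homozygotes, since complete dropout looks clean. Any assay with variable primer sites gets replaced before I estimate selfing.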